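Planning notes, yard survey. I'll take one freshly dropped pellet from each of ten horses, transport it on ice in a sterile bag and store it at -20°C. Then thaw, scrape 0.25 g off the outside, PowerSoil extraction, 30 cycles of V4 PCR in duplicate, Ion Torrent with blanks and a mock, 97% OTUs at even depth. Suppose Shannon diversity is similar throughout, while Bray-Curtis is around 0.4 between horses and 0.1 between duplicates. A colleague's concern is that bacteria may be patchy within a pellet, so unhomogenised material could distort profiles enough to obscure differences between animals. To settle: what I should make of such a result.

Shannon diversity reflects how many OTUs there are and how evenly reads are spread, regardless of their identities. Bray-Curtis compares the abundance of each OTU. Horses can therefore be equally diverse while carrying different mixtures, as would be expected for healthy animals on one yard.

Could patchiness within a pellet be hiding differences? To do so, it would have to make scrapings from one horse about as unlike each other as scrapings from different horses. Digesta are mixed for a day or more in the caecum and large colon before pellets form, and 0.25 g holds very roughly a billion or more bacteria, averaging over many tiny patches. Local variation should matter most for rare OTUs, which carry little weight in Bray-Curtis. Air exposure could shift the surface community somewhat, but every pellet is fresh, chilled and scraped alike, so that shift is largely shared. Above all, differences have not vanished in this result, since 0.4 stands well clear of 0.1.

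The duplicates measure only PCR and sequencing noise, so the 0.4 includes some sampling and extraction variation and is not an exact measure of individuality. That limits its precision without giving me a reason to redo the survey with homogenised pellets.

Provided the blanks and mock look right, I would conclude that these horses have similar faecal bacterial diversity but moderately different community composition on the day sampled.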